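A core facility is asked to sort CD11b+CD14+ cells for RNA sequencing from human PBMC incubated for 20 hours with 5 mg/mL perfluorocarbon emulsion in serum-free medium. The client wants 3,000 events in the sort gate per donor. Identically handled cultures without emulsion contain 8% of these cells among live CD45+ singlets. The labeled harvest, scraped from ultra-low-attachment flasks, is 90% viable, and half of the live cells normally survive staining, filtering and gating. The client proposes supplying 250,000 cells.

Question 1. Will the proposed sample be enough?

It probably will not. It supplies 112,500 live events, which would include 9,000 monocytes if the frequency stayed at 8%. Overnight perfluorocarbon labeling, however, can leave the measured frequency at only about 0.06–0.12 times the unlabeled value. The facility should expect roughly 0.5–1%, or about 500–1,100 events in the gate. A sorter depends on the same harvest and markers as an analyzer, and neither high viability nor low-attachment plastic rules out the drop.

Question 2. How should the facility work out what to request?

It should start from the matched unlabeled baseline and calculate live events as target / (baseline fraction × 0.05). Here, 3,000 / (0.08 × 0.05) gives 750,000. Dividing by 0.90 for viability and 0.50 for processing gives about 1.7 million cells to stain. The sort should end on the monocyte count.

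Because the factor has only limited support, the facility should first run paired cultures, with and without label, from several donors and include the journey to the sorter. A value slightly below the smallest labeled-to-unlabeled ratio then takes the place of 0.05.

Question 3. Does reaching 3,000 events show that the sample represents the original monocytes?

It does not, so recovery needs its own assessment. Staff should compare absolute monocyte yields, examine the used flasks, and stain cells freed by an extra cold EDTA rinse. They should also identify monocytes by CD33 with HLA-DR. Monocytes remaining on the plastic indicate adherence, while preserved numbers with weak CD14 indicate marker loss. The cause is unsettled, and no harvesting remedy has been validated. If only a subset reaches the collection tube, apparent changes in gene expression could reflect which cells were recovered.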